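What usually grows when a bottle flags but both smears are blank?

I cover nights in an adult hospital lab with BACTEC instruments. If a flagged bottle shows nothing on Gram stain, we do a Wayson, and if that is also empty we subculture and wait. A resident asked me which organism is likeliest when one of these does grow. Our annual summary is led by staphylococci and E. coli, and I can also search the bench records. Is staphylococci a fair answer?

Best answer: Say yeasts, provisionally about half of those that grow, mostly Candida albicans. Staphylococci are common but rarely overlooked, whereas yeasts escape both stains often enough to outweigh their rarity. Your annual summary hides that difference.

The evidence is from one centre, so check your bench records. For each organism group, count isolates seen on the first Gram (G), only on Wayson (W), or on neither (M). Compare rescue rates, W/(W+M), and double-miss rates, M/(G+W+M). Each group's share of all M answers the resident. Meanwhile, explain that two blank smears do not exclude candidemia.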